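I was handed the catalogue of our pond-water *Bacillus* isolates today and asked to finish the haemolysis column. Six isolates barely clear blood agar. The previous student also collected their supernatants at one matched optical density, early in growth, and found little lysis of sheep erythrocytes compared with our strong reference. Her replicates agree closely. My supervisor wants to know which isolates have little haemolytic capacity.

If I copied "weak" into all six rows, I could mislabel strains whose activity appears only in denser cultures. Her tight replicates establish what happens early, and agreement with the plates does not settle what happens later. In *Brachyspira hyodysenteriae*, an isolate can look weak both ways and still catch up. I don't know whether ours do, so I need to look.

I can't borrow that organism's harvest densities. I'll run growth curves, pick an early and a later density, and collect independent cultures at both, including the reference and a known weak control. If lysis is still increasing, I'll add another harvest.

Using washed erythrocytes, I'll convert absorbances to percentage lysis with 100 × (sample − broth blank)/(detergent − broth blank), diluting supernatants that saturate. Each density gets its own comparison with the reference, corrected for multiple testing and judged against control scatter.

Only isolates that remain clearly lower throughout will go down as weak. Any that close the gap are strong in capacity and density dependent. For now, all six are unresolved, and neither outcome will prove them harmless.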